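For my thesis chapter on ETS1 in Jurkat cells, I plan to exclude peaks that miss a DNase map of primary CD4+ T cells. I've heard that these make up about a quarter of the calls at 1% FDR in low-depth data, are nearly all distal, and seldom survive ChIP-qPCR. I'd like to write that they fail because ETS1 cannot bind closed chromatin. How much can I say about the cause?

That sentence claims too much. I can state the poor validation flatly, but these peaks also differ in position and may be weaker. I'll write: "Peaks outside the map are probably mostly false calls, given ETS1's preference for open chromatin, although they may simply be the weakest signals, removable by a stricter cutoff."

To justify excluding them, I'll compare scores and run qPCR on about ten distal outside peaks and ten score-matched distal inside peaks in two new ChIPs. If score governs passing in both, I'll use a tighter threshold. If just the inside ones pass, the exclusion stays.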